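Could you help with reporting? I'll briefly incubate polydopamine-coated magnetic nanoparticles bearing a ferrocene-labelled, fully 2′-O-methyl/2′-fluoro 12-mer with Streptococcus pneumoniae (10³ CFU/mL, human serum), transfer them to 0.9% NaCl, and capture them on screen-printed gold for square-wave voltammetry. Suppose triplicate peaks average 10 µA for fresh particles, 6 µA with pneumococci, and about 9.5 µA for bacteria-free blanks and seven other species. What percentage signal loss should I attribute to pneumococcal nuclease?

The detail that matters is that the bacteria-free blank reads 9.5 µA, slightly below the 10 µA of fresh particles. Serum contains its own nucleases, and its proteins can coat particles and impede electron transfer, so some signal could disappear without any pneumococci.

Your blanks, taken through the same serum incubation and transfer, measure those effects together with any handling losses. The total is only 0.5 µA, or 5% of the starting signal. That is reasonable, because the 2′ modifications resist serum nucleases, the exposure is brief, and moving the particles into saline keeps bulk serum off the gold. This small loss is shared by the pneumococcal samples and cannot account for their further 3.5 µA drop. The seven other species also match the blank, so simply having bacteria present does not suppress the peak.

Use the blank as your reference and attribute a signal loss of about 37% to pneumococcal nuclease activity, calculated as (9.5 − 6)/9.5. If you prefer to normalise to fresh particles, the total loss is 40%, of which 5 percentage points are background and 35 are specific to pneumococci. State which denominator you use and include the standard deviation, propagated from both sets of triplicates.

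You could write: "S. pneumoniae at 10³ CFU/mL in human serum reduced the ferrocene peak by 37% relative to bacteria-free blanks, whereas seven other species gave blank-level signals."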